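Counting embryos lodged in a worm's fertilization pouch is meant to reveal genes that help the pouch squeeze. However, a knockdown can score normally in crawling worms and still trap embryos in immobilized ones. Body movement possibly empties the weakened pouch, so the gene is overlooked.

Biochemists ask whether a protein recognises a methyl group on DNA by removing it and measuring affinity. Binding can stay almost as tight even when the methyl matters, probably because the complex settles into another shape. Both tests record an end result that may be reachable in two ways.

**Exercise**

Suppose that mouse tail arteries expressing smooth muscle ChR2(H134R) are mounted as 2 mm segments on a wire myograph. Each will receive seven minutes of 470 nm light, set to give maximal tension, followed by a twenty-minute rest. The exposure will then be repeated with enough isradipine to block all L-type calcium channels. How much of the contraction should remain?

**Solution**

One component is disabled, and only the final output is measured. Such a test reveals just the part of its contribution that nothing else can replace. The L-type channel corresponds to the pouch's squeeze or the methyl contact, and tension to emptying or affinity. The likely replacement is ChR2, which conducts calcium as well as depolarizing the cell. Much of the contraction may therefore remain, falsely suggesting that these channels hardly matter.

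In aorta, strong light produces almost full force despite L-type block, apparently by this direct entry, and alkalinizes the cells too. Tail arteries need their own test. Because the experimenter supplies this bypass, it can be turned down. Obtain light-response curves over 0.01–7 mW/mm² with and without 1 µM nifedipine, and calculate 1 − blocked tension/control tension at each point. Test isradipine where that fraction is at least 0.95, exceeding 0.1 mW/mm² only if intracellular pH proves stable.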